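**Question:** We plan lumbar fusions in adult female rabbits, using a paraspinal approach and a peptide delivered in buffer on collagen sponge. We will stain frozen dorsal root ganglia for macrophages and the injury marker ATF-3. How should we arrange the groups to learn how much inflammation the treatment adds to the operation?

**Best answer:** Your treatment arrives on a support, which will be tempting to use as the only control. Any response that a support provokes then gets subtracted as background. Even salt-only artificial saliva raises inflammatory signals in oral cell monolayers, for unknown reasons, and can mask the extracts it carries.

Here, subtracting the sponge could make the treatment look too gentle and the operation too harsh. In rats, buffer-soaked collagen recruits macrophages to ganglia and nerves it probably never touches. Raised ATF-3 cannot pin them on surgery, which alone induces it just as strongly with fewer macrophages.

In rabbits this is a suspicion, so test it. Run surgery alone, sponge with buffer and sponge with peptide, keeping the exposure identical. Sample around days 1, 3 and 7, count macrophages per area in ganglion and nerve, and compare both implanted groups with surgery alone.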